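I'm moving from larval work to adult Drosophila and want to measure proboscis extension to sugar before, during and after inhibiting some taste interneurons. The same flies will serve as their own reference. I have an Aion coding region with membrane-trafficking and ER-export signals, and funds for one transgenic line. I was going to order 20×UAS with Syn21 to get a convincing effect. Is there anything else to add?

Each extension score reflects the neurons' condition after days of carrying the opsin, plus whatever the light does during the test. Using a fly as its own reference hides the first contribution, since a fly with impaired feeding responses can still respond less under illumination.

I would order 5×UAS, for example pUAST-attB at attP2, and drop Syn21 as a precaution. Your trafficking signals already put more of the protein on the surface, so you need less expression. In larval nociceptive neurons, this kind of Aion can disturb baseline behaviour from 20×UAS, while 5×UAS is sufficient for inhibition.

Before using activating light, compare dark-reared, retinal-fed adults with parental and no-retinal controls. If extension is abnormal, check for light leaks and reduce expression further. If it is normal, confirm suppression across your test interval and recovery after a 595 nm reset in separate flies.

The larval evidence does not establish what adult taste neurons need. Go stronger only if your flies start normally but are inadequately silenced.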